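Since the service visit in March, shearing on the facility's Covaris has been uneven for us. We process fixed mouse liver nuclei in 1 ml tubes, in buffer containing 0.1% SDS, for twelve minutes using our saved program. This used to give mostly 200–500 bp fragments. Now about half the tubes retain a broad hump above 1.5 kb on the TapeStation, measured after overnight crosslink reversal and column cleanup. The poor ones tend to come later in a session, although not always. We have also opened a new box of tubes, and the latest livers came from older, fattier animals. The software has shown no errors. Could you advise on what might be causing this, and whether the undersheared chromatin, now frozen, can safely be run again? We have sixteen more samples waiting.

My best bet is the water bath, since the trouble began after servicing and worsens during sessions. The frozen chromatin can usually be sheared again, but hold the sixteen new samples until you have run a test.

These are the causes I would consider, in order:

1. The water level, degassing or cooling may be inadequate, which need not trigger an error. Fill to the level specified for your holder, degas for at least 30 to 60 minutes and leave the pump running. Check the level and temperature (about 4–7°C) between tubes.
2. The service may have changed the alignment or settings. Compare peak power, duty factor and cycles per burst with your old records, and ask us to check the holder position and service report.
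3. The new tubes may differ. Confirm that they are the same type, with the AFA fibre, and fill them to the full 1 ml, because air gaps cause foaming.
4. Fattier livers may carry lipid into the preparation. Remove the floating fat and add a nuclear wash or sucrose cushion, keeping nuclei numbers and fixation constant. This alone would not explain the run order effect.

To separate these, pool spare nuclei and shear identical aliquots at the start and end of a session, in both old and new tubes if you have any left. Late failures implicate the bath, and failures confined to new tubes implicate the box. If all work, suspect the livers. If all fail, try the same pool on another instrument, which is also your fallback. Watch for SDS precipitating in tubes waiting on ice, as that could also affect later samples.

For the rescue, thaw one sample on ice, ensure that the SDS is dissolved, and shear in two-minute increments, checking decrosslinked aliquots. Stop once it matches your good samples, since extra shearing can damage epitopes. Histone marks usually tolerate this better than transcription factors. If you already pelleted and discarded debris, check the yield too, and record which samples were rerun.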